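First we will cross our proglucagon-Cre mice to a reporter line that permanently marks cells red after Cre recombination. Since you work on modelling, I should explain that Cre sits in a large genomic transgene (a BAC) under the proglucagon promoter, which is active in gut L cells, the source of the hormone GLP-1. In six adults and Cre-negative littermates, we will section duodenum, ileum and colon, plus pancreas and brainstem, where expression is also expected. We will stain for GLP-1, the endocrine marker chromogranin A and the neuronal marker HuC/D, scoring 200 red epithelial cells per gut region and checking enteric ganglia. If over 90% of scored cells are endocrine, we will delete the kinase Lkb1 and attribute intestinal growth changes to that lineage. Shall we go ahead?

The number coming out of this validation is the fraction of red epithelial cells that are endocrine. The eventual claim is broader, namely that any growth change arises from Lkb1 loss in that lineage. Between the two lies the assumption that no other cell capable of driving growth has recombined, and a count restricted to epithelium cannot test that.

Sampling error seems minor, since 200 cells at 90% gives a standard error of about two percentage points per region per mouse. Recombination in epithelial stem cells would matter, but it would produce conspicuous red ribbons or whole crypts, which this survey should catch. Neurons and pancreatic cells are also being examined, so expression there would be known before interpreting the knockout.

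What goes unscored is the mesenchyme, including fibroblasts beneath the epithelium and smooth muscle. A BAC transgene can be expressed ectopically, and even brief embryonic Cre activity permanently alters all descendants, whether or not they make GLP-1 as adults. None of the three stains identifies these cells. This matters particularly for Lkb1, because its loss in gut stromal cells is sufficient to cause polyps, with the overlying epithelium proliferating in response to their signals. Mature L cells mostly do not divide and are shed, whereas a few mutant stromal cells can persist and expand. The epithelial score could therefore be 100% endocrine while the growth came from another compartment. I cannot tell whether this line labels stroma, but I am confident that the threshold would not detect it.

I would make the reporter cross but change the acceptance rule before deleting Lkb1. Score red cells through the full gut wall with PDGFRα and smooth muscle actin staining, including the antrum and pylorus, where these polyps tend to arise. If there is reproducible stromal labelling, even sparse, attribute growth to L cells only after reproducing it with an independent endocrine driver shown to spare the mesenchyme.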